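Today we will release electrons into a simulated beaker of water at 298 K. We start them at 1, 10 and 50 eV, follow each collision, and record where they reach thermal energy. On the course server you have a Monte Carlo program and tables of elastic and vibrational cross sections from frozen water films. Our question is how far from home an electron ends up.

Keep those films for the vibrational losses, but think about what turns the electron around. You might take the ice elastic table and scatter isotropically. That is the right way to handle momentum-transfer values, yet these ones bend the path too seldom for a liquid. Your electrons overshoot, worst of all under 20 eV. Could you multiply the table by something? You could match one energy range that way, and you would still miss others.

So fetch elastic mean free paths derived from liquid microjets, along with the differential cross sections that belong to them. Calculate σ_el = 1/(nλ_el), with 33.4 molecules per cubic nanometer. At each collision, choose θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, and choose the azimuth uniformly.

Now, support for this comes from one partly tuned framework, and other groups' findings vary, so check it yourselves. Does your 1 eV run agree with photoinjection distances? Does your 10 eV run approach the 7–8 nm root-mean-square separation from radiolysis? Demand both, because a wrong model can pass one.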